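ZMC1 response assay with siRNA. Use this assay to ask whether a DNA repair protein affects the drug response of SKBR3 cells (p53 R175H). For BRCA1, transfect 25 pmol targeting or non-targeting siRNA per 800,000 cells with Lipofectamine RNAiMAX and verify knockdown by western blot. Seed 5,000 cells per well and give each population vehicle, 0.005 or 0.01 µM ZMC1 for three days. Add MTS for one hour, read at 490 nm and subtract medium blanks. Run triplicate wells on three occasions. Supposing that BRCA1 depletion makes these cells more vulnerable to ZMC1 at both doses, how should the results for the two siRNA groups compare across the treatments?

A transfected SKBR3 cell loses BRCA1 message within about a day and most of the protein over one to two days. It is then replated, attaches and spends three days in drug or vehicle. Recovery of BRCA1 during that time would weaken the comparison, but these cells divide only about every two days, and siRNA silencing commonly lasts five days or more. With prompt seeding after verified knockdown, the cell should remain depleted through most of the exposure.

The same cell may cycle more slowly without BRCA1, even in vehicle, and so leave fewer descendants to reduce MTS. That could noticeably lower raw absorbance, but each siRNA population has its own vehicle wells. A 20% growth deficit shared across treatments, for example, cancels when treated wells are divided by that baseline. To mislead, the deficit would have to push the signal close to the blank or itself increase the proportional drug response. Five thousand cells should give a usable signal, and slower cycling usually makes a growth inhibitor look slightly less effective over a fixed period.

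During exposure, ZMC1 delivers zinc, favours refolding of R175H p53 and imposes oxidative stress. A stressed cell might reduce less MTS before it dies, so the signal reflects both cell number and metabolic health. A reversal would require depleted survivors to become substantially more active per cell, which is unlikely, and the one-hour incubation leaves little time for recovery.

The BRCA1-depleted group should therefore show lower viability than the non-targeting group at both 0.005 and 0.01 µM, with each expressed as a percentage of its own blank-subtracted vehicle signal. Both are 100% in vehicle by definition, although raw absorbance may be lower after knockdown. The higher dose should give the lower viability, but the gap between groups need not widen.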